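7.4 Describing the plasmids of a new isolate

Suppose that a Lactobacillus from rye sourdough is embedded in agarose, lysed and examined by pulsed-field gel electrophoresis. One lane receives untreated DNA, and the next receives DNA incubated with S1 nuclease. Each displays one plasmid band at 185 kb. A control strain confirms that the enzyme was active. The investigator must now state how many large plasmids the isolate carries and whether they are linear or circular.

This pattern establishes a minimum of one. A large circle can remain at the origin until S1 linearizes it, then co-migrate with a similarly sized plasmid visible in both lanes. The enzyme control does not exclude this.

To resolve the count, sequence the genome and investigate all contigs that cannot be joined to known replicons. Confirm candidate circles by outward PCR and sequencing of the junction. Then perform the central test: transfer both lanes, including their wells, and hybridize with a probe shown to be specific for each replicon. A retained circle is detected in the untreated well and in the S1 band. A freely migrating plasmid is detected in both bands.

Topology requires a separate test, because certain circles also band untreated, and laboratories differ in what they observe. Select a restriction enzyme with one site, distant from any putative ends. A circle yields one full-length fragment, whereas a linear plasmid yields two shorter fragments, of which a single probe may detect only one.

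Until the assembly is validated, report at least one plasmid of approximately 185 kb, possibly linear, with co-migration not excluded.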